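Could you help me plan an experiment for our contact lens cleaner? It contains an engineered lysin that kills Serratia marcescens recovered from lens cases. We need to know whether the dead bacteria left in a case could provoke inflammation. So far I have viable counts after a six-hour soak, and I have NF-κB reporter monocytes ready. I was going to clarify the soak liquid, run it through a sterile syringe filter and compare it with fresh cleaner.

Build the experiment around whole soak liquid, since that is what touches the lens. Lysin may bind inflammatory debris into particles that a filter retains or a spin pellets, so your proposed preparation could read as blank despite substantial activity. This has little direct support for Serratia, which is why you should measure the loss.

First, adjust the dose, time or inoculum until washed bacteria leave no survivors. Divide the liquid into whole lysate, briefly spun supernatant and a 0.22 µm filtrate of that supernatant. Neutralize the lysin and any preservative in samples for plating, and require 100 µL of each to remain colony-free at 37°C for at least a night.

Next, give about 50,000 monocytes in 180 µL a 20 µL dose of resuspended sample, using triplicate dilutions and suitable antibiotics. Read activation and viability at 20 hours, alongside buffer, fresh cleaner and a known agonist.

Where unfiltered activity is clear and readings are linear, filtration loss equals (unfiltered fold − filtered fold)/(unfiltered fold − 1), with folds relative to vehicle. Judge the product on whole lysate if processing reduces the signal.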